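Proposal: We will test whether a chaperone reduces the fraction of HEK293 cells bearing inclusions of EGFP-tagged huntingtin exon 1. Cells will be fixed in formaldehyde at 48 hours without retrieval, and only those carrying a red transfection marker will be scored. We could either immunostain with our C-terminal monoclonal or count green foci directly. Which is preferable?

Review: Unequal transfection is the obvious objection, but scoring only marked cells answers it.

Counting aggregates through one signal also raises the question of whether packing can hide them. Amyloid fibrils grown with an amphipol polymer can leave their reporter dye dim, possibly because a coating blocks its binding. Similarly, a huntingtin antibody may outline an inclusion that another clone fills, so counts can depend on the clone.

Such failures need a probe that has to reach and recognise a site. EGFP is part of the protein and fluoresces without anything binding to it, so that requirement is absent.

Count the green foci directly, with no antibody step. Use identical imaging settings and focus criteria across coded samples, and report the percentage of red cells with at least one inclusion in each independent transfection.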